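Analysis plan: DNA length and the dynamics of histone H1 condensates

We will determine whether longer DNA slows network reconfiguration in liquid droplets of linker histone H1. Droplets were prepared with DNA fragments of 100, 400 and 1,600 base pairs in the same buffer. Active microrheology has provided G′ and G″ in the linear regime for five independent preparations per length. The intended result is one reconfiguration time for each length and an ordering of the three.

The primary outcome will be τ₁, the slower time from a two-component Maxwell fit. The inverse crossover frequency is unsuitable because it lies nearer the fast conformational time, τ₀, once the viscosity ratio η₀/η₁ exceeds about 0.25. Even with a single crossing, it could understate τ₁ severalfold or more and scramble the order of DNA lengths.

Both moduli will be fitted at once, with ω in rad/s:

G′ = Σ ηᵢτᵢω²/[1 + (ωτᵢ)²]

G″ = Σ ηᵢω/[1 + (ωτᵢ)²]

Parameters will be shared and nonnegative. We will minimize squared logarithmic residuals from several starting guesses. Residual plots and an information criterion will determine whether fixing τ₀ at zero, or using one component, is sufficient.

Intervals will come from bootstrapping preparations. We will verify that η₀ + η₁ matches low-frequency G″/ω, and extend sweeps downward if they do not reach 1/τ₁.

Lengths will be ordered by τ₁, with τ₀ and η₀/η₁ also tabulated. Differences within uncertainty will remain unresolved. Samples that age rapidly or show power-law spectra will not be assigned a single time.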